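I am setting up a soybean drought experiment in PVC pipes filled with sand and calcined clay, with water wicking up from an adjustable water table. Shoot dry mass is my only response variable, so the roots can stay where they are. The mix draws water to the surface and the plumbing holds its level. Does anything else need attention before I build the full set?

Yes, put a polyethylene sleeve inside every pipe, leaving the bottom open for wicking. It matters even without a root harvest, because bare pipes can leave soybean stunted and shallow-rooted, controls included. This rests on one growing system and the reason is unknown, so compare shoot mass and rooting depth in replicated pipes with and without sleeves before ever skipping them.

Also grow a few plants to maturity with your particular clay product. Some clay mixes wick well but cause leaf necrosis or early death, so a moist surface does not establish that yours is suitable.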